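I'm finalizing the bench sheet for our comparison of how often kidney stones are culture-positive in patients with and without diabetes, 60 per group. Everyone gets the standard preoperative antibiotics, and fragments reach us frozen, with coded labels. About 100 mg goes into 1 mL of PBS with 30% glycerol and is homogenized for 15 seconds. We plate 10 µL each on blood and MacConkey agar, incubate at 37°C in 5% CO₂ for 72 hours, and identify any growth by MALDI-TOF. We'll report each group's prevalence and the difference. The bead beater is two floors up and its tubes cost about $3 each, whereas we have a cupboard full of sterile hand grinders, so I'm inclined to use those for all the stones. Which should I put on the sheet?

Hand grinders look reasonable at first, because we would use them on every stone and the coded labels stop us from grinding one group harder. Sterile grinders also give us little reason to fear carryover. Antibiotics, freezing and plating only about 1 mg of stone per plate may all lower recovery, but those limits apply whichever device we choose.

We still need to ask whether the same treatment does the same thing to both groups' stones. Diabetes is associated with acidic urine and a larger share of uric acid stones, and stone types differ in how readily they break. Calcium oxalate monohydrate, for example, is notably hard. Fifteen seconds by hand could powder some stones and leave others as chips, with bacteria trapped inside material that never enters our 10 µL sample. When counts are low, that can turn a positive stone into a negative one.

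Recovery could then depend on composition, and through composition on diabetes, creating or hiding the very difference we plan to report. Blinding would not prevent it. We do not know that this will happen, or how large it would be, but we could not readily repair it afterward.

Would bead beating trade this for killing bacteria? Prolonged beating with fine beads does lyse cells, but a 15-second run with large beads suited to crushing is a much smaller concern, and it should break varied stones more consistently. For 120 stones the tubes cost about $360, and we can batch the trips upstairs because the fragments arrive frozen.

We should put the bead beater on the sheet for all stones, after confirming on a few spare hard fragments that 15 seconds reduces them to a fine suspension. I am fairly confident that this is the safer choice for the comparison.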